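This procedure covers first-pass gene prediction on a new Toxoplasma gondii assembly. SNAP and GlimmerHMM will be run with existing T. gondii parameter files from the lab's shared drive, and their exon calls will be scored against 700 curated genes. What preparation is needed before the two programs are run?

1. Check whether you will export training genes. When SNAP is trained on 500 to 1,000 T. gondii genes, long flanks reduce its exon accuracy, so each program needs its own flank length. Here both models are already trained, which leaves no flanks to choose.
2. Load the parameter files unchanged and note their versions, so that the run can be repeated.
3. Use the curated genes only for scoring, since neither program needs them as input.
4. Skip flank tuning, run both programs on the assembly, and score their exons as usual.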